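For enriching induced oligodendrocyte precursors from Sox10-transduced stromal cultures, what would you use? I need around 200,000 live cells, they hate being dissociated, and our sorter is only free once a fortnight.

I'd use anti-O4 magnetic beads, which are gentle and available whenever your cells are ready. In rat adipose stromal cells, though, Sox10 also induces O4 on flat, unconverted cells, so judge purity by small, branched cells positive for myelin-associated glycoprotein (MAG).

1. Stain spare wells for O4 and MAG to estimate yield. At 10% converted and 50% recovery, you need four million starting cells.
2. Lift with Accutase for about five minutes at 37°C, avoiding trypsin. Triturate minimally with DNase, then strain.
3. Incubate with beads for 15 minutes at 4°C, following the kit's volumes, and run one column. A second improves O4 purity but costs cells.
4. Plate straight onto poly-D-lysine and laminin in warm medium with PDGF-AA and FGF2, and check purity once processes regrow.

Harvest once MAG appears (three to four weeks at the earliest), ideally before they become highly branched and fragile. If columns kill too many, try O4 immunopanning. Avoid selecting on PDGFRα or NG2, which stromal cells also express.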